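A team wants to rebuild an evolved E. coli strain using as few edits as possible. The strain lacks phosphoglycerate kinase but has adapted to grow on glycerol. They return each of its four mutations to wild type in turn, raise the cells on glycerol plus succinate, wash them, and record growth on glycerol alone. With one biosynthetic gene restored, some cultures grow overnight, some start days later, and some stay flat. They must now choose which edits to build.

**1. Can they leave that gene's mutation out of the design?**

They cannot decide yet. The revertant keeps its other adaptations and may be one mutation away from using glycerol well. Glycerol in the preculture rewards such suppressors even though succinate lets every cell grow, and washing does not remove them. Erratic growth may therefore conceal a requirement, and a strain built without the edit could fail.

**2. How should they obtain curves they can design from?**

Above all, they should replace the preculture glycerol with a substrate feeding the same side of the block. Xylose plus succinate is a candidate, although its support comes from one enolase-deficient background, so they should compare media for escape. They should grow about eight verified colonies separately, treat the parent alike, wash three times, and follow each culture on glycerol for at least five days with supplemented controls.

**3. Which outcome settles the design?**

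They should keep the edit if the parent grows and viable revertants do not. Uniform growth without new mutations makes it a candidate for omission. Any growing revertant needs the whole gene sequenced, followed by retesting and genome sequencing if the gene is unchanged.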